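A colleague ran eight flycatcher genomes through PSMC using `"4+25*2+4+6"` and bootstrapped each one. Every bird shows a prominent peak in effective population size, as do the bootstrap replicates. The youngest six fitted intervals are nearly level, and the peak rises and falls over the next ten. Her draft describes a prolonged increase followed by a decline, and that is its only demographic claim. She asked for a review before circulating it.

The analysis supports her description. A PSMC peak is suspect when one recent interval stands far above those on either side. Such a spike can come from merging the earliest intervals or from splitting them, and the response varies among individuals. That is when each genome needs its own choice among the unsplit and two split patterns.

Her peak occupies ten separately fitted intervals and begins beyond a level stretch of six. It is neither isolated nor at the young edge of the model, so there is no spike for a different pattern to remove. Hunting for settings that flatten it would mean selecting against a broad feature of the data.

She should keep the existing runs and circulate the figure with its bootstrap curves, giving the pattern, mutation rate and generation time in the legend. The text should continue to refer to effective size, since changes in structure or admixture can raise it without any increase in the number of birds. I have no reanalysis to request.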